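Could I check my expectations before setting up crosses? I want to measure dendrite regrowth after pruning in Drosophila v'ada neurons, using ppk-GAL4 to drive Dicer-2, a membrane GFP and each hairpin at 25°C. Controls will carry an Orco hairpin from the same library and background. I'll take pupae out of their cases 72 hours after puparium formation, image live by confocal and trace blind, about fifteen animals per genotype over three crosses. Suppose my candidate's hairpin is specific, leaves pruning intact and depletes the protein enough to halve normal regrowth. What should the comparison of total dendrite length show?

I start from the fact that class IV dendrite tracing is best established in larvae, where the arbor lies almost flat beneath transparent cuticle and is brightly labelled. Does a 72-hour pupal v'ada share those properties? Largely it does. It survives metamorphosis, is labelled by ppk-GAL4 and regrows along the lateral abdominal body wall, which is optically accessible once the case is removed. The surface is curved and pupal tissue scatters light, so I would collect stacks covering the whole arbor. To erase a twofold difference, though, imaging would have to lose about half of the control arbor while sparing the smaller one, which seems unlikely for these superficial dendrites.

Next I ask whether total length really measures regrowth. It would not if much larval dendrite remained, but pruning is intact by assumption, so nearly everything traced at 72 hours is new. Any small retained stump would only move the ratio slightly above one half. Regrowth is also well under way by then, giving controls enough length for a deficit to show.

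I also wonder about unequal GAL4 dilution or background effects, but the Orco control carries the same number of UAS transgenes, comes from the same library and targets a gene with no expected function here. That leaves little room for an artefact approaching the proposed effect.

I would therefore expect the candidate's neurons to have roughly half the total dendrite length of the Orco controls at 72 hours, a difference that about fifteen animals per genotype should resolve comfortably. I would set up the crosses as planned, imaging the same abdominal segments in both genotypes. The result would show reduced regrowth at that stage, with a later timepoint needed only to learn whether the neurons eventually catch up.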